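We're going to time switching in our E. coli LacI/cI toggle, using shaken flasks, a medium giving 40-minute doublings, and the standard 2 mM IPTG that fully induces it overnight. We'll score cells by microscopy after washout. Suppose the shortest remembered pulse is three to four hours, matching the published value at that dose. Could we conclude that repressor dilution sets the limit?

You would be inferring an intrinsic limit from one conventional input level. Responses differ in how much input they need, and those that get too little look absent altogether. Membrane biochemists meet this with CORVET, a complex that ties vesicles together. It appears inactive at a signalling-lipid level adequate for its relative HOPS, but works with five to ten times more, given the right surrounding lipids.

For you, long exposures are the easily satisfied case, and short ones may simply be underdosed. Agreement with the literature would show reproducibility at 2 mM, and you could end up blaming dilution for a delay that you can change with a pipette.

So no: the minimum pulse depends on concentration. At 10 mM it can fall to about 30 minutes, probably because LacI is inactivated more promptly and completely. To see whether yours does, run 2, 5, 10 and 20 mM against 15, 30, 60 and 240 minutes. Don't stop at 5 mM, which can still miss the threshold. Monitor growth, wash twice, and allow several doublings before scoring. Until then, claim only "three to four hours at 2 mM".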